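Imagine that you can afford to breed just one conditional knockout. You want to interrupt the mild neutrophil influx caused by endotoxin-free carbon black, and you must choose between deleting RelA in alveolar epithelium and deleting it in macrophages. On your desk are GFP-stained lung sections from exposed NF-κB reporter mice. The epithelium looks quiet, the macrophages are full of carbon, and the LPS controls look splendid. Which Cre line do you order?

Order neither yet. With a stimulus this mild, staining can miss every responding cell, and your LPS slide vouches only for strong activation. Swallowing carbon doesn't establish a response either. Purify type II cells and macrophages from exposed and vehicle mice, early and at the transcriptional peak. Run qPCR for targets such as Cxcl1, Cxcl5, Tnf and Nfkbia, comparing each population with its own control. Choose the line for the cells where several genes rise reproducibly, even if they never show GFP. Your knockout then tests whether they initiate the inflammation.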